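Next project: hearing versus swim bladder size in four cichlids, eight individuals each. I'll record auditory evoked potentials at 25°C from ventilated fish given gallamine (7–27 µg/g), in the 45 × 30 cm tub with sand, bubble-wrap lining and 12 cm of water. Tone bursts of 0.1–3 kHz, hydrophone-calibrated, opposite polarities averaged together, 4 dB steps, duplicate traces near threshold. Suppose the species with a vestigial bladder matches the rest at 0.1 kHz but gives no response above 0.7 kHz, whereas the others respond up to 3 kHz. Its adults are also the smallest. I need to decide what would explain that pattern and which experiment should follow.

My first question is whether the responses at 3 kHz could be speaker pickup or electrode vibration. Averaging opposite polarities cancels artefacts that follow the stimulus, while preserving the neural response at twice its frequency. Any residue would have to appear in three species yet vanish in the fourth, in the same apparatus at equal or higher levels. I find that unlikely, and a dead-fish recording would check it cheaply.

Could small body size explain the cutoff? Size can affect response amplitude, but matching thresholds at 0.1 kHz argue against generally poorer recordings. Size alone would have to remove about two octaves of hearing, and many tiny fish with gas coupled to their ears hear several kilohertz. I would expect a modest contribution at most.

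The frequency pattern fits the bladder well. At 0.1 kHz, the otolith organs detect particle motion directly, so all four species should perform similarly. Higher frequencies depend increasingly on gas converting sound pressure into motion at the ear.

I would therefore attribute the pattern to lost pressure sensitivity in the species with the vestigial bladder. Next I would record from the better-hearing species before and after bladder deflation, with sham punctures, radiographs to confirm gas removal, and identical positioning in the tub. I predict that thresholds will rise or responses disappear above roughly 0.7 kHz, change little at 0.1 kHz, and recover on refilling. Including juveniles matched in size to the smallest species would address body size in the same experiment.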